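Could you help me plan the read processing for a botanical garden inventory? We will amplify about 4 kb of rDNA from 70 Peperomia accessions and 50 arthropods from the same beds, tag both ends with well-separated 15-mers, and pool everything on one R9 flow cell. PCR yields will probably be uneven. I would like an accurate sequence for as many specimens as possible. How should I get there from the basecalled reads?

The choice that matters most is how closely a tag must match. Accepting four edits instead of two will look attractive for the weak PCRs, since it roughly triples the assigned reads. It also mixes taxa, despite well-separated tags, and takes average plant consensus error from around 0.2% to 2%, probably because other specimens' reads distort the consensus.

1. Confirm that your tags are at least ten edits apart. Require both, allowing two edits in each.
2. Keep reads above quality 13 and longer than 3 kb.
3. Budget for 100 or more filtered reads per specimen, and call no consensus below 30.
4. Obtain independent references for a few well-covered specimens. Subsample their reads repeatedly at several depths, and raise your target if error is still falling.
5. Before adopting three edits, compare two, three and four for reads in unused tag pairs or wrong taxa, and for consensus error at equal depth. Accept three only if neither measure rises.

Save some of every amplicon, and sequence the specimens that fall short again.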